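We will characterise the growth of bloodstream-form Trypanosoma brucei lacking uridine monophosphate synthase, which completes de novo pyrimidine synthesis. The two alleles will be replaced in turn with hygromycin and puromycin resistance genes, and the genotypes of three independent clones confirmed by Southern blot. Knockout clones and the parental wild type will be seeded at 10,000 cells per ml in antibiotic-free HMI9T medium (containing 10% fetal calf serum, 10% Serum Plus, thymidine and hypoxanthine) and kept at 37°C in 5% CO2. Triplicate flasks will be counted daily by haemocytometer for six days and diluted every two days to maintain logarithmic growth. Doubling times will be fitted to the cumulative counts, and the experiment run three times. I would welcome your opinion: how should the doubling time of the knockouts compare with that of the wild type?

Let's follow the pyrimidine that ends up in each new cell. In the knockout, synthesis stops at orotate, which can be excreted. Hypoxanthine supplies only purines, and thymidine feeds DNA but is a poor source of UMP. However, we also have undialysed serum and Serum Plus, which bring uracil and uridine. Trypanosomes take up uracil with high affinity, release it from uridine, and convert it directly to UMP through uracil phosphoribosyltransferase, bypassing our deletion.

Is there enough? Roughly, a million cells per ml need around a micromolar of pyrimidine, and the supplements plausibly provide that order or more. Our cultures spend most of their time well below that density, and we replenish the medium every two days. Any shortage should therefore appear mainly just before dilution. Recovering viable knockout clones in such medium would itself show that salvage works.

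We should expect a doubling time close to the wild type's, roughly 6–8 hours, or only slightly longer. That would reflect rescue by the medium and would not show that the enzyme is generally dispensable. To expose the defect, we should wash the cells into medium with dialysed serum and no Serum Plus, with and without uracil. The knockouts should stop growing unless uracil is supplied, while the wild type continues.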